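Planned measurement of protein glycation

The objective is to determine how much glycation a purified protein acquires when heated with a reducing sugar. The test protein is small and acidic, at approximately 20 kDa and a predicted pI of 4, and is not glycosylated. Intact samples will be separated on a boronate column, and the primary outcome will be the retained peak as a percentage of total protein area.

Customary conditions may overestimate this outcome, because 250 mM ammonium acetate and added MgCl2 each enlarge the unstressed bound peak in at least one protein of this type. Our starting mobile phase will therefore be 100 mM ammonium acetate at pH 8.6, free of magnesium, with 400 mM sorbitol included for elution. Suitability for our protein will be judged from duplicate unheated and heated samples at 100 and 250 mM. We will adopt 100 mM provided it reduces unheated binding to a few percent and maintains a clear, reproducible excess in heated samples.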